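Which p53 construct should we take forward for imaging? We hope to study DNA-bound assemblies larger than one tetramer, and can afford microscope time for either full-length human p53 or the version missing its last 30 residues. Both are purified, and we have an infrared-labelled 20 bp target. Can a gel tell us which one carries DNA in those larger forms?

Most people would start with a native shift, but that won't readily size your complexes. Use cold SDS-PAGE after mild fixation. Short duplexes stay with p53 tetramers and their multiples, despite glutaraldehyde's poor reactivity towards duplex DNA.

Treat each binding reaction with about 0.025% fresh glutaraldehyde for 20 minutes at 25°C, load unheated, and run at 4°C. Scan the dye, then stain the protein for apparent sizes. Large bands form without DNA too, so take forward a construct whose double or triple tetramer clearly carries dye.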